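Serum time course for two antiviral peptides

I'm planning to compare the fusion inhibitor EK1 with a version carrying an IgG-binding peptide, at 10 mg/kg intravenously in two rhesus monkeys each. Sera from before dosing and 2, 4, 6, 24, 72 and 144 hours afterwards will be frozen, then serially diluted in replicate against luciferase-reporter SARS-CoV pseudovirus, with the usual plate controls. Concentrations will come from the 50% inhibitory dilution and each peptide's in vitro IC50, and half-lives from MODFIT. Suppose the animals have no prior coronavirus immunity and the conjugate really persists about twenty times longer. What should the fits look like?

Let's start with what we measure: the 50% inhibitory dilution multiplied by the IC50 gives an active-peptide equivalent. Serum binding could alter potency, particularly for the conjugate, but a constant factor only shifts the log concentration curve vertically and leaves its slope alone. To erase a twentyfold difference, the error would have to change greatly over time. IgG levels stay steady, and although binding can vary with dilution, that should be a much smaller effect. Active fragments would need to be both potent and long-lived, whereas pieces of a short helical peptide generally lose potency and clear quickly. With no prior immunity, six days is also too short for a meaningful neutralizing response, and predose serum shows us the nonspecific background.

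Next, do we have enough signal at the right times? For a peptide of roughly 4–5 kDa, 10 mg/kg is about 2 µmol/kg, giving very roughly 10–50 µM initially. Against an IC50 around the submicromolar to low micromolar range, that leaves a modest window. If EK1 has a half-life of roughly one to two hours, we rely on the 2, 4 and 6 hour samples. Later values at background must be treated as below quantification, or we would fit a false tail.

So we expect EK1 to fall steeply and be at background by 24 hours. The conjugate should decline slowly, perhaps after an early distribution phase, with a half-life of roughly one to two days, remaining measurable at 24 and probably 72 hours, and possibly at 144. The fits should recover an approximately twentyfold difference, with EK1's half-life the less precise.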